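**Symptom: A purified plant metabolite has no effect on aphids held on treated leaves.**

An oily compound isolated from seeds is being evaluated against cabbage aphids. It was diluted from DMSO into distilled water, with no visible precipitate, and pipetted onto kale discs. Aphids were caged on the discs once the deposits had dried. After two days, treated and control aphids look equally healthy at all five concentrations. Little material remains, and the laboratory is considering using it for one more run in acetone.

**Possible cause:** The mixture contains no surfactant. A lipophilic substance can be completely in solution yet leave a residue that delivers very little to the insect, probably through poor spreading and uptake on waxy surfaces. An active compound can look more than ten times weaker than it is.

**Remedy:** Spend the remaining material on a surfactant check before trying acetone.

1. Add 1 mL of 1% Tween-80 in water to 99 mL of water, giving 0.01%.
2. Prepare every concentration and the control in this liquid, keeping DMSO at about 0.1% throughout.
3. Prepare matching doses and a separate control without Tween-80.
4. Dry the deposits and confine the aphids on them. Count intoxicated and dead insects separately each day for three days, since residues can kill slowly.

**Interpretation:** A response confined to the Tween-80 series shows that formulation was the obstacle. Other solvents or higher doses come next only if neither series works. This advice rests mainly on limited psyllid work, so confirm that the vehicle leaves kale undamaged and kills fewer than 10% of your aphids.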